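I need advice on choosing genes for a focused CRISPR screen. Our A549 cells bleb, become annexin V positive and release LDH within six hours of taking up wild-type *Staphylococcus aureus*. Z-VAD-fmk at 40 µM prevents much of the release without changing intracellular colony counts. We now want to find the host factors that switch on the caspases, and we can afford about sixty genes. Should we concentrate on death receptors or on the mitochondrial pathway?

Hold the order until you know that caspases cause this death. Z-VAD-fmk also inhibits staphopain A, a protease that *S. aureus* secretes and that promotes epithelial death once the bacteria reach the cytosol. If that explains your rescue, both gene sets could miss the mechanism.

Your supporting observations cannot settle this. Staphopain-driven death includes blebbing and annexin V staining, and bacteria invade and initially multiply normally without the enzyme. Expect it to account for something like four fifths of early lysis, which leaves room for partial inhibition to give a sizeable rescue. Direct inhibition is known from purified enzyme, however, and its importance inside cells is uncertain.

1. Start with the test that decides your purchase. Knock out caspases 3 and 7 together, and caspases 8 and 9 separately. Verify the losses, then compare infection-induced LDH with that of control cells, with and without drug.
2. Record caspase reporter activity and membrane dye entry in individual cells. Look for activation before rupture, because late activation also accompanies staphopain-driven death.
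3. Obtain a staphopain A mutant and its complemented strain, and run both beside wild type with drug and vehicle. Subtract matched uninfected values and compute 1 − (drug LDH / vehicle LDH).
4. Extend those infections to ten hours or until the mutant lyses enough cells to assess. Continued rescue means there is another target. Loss of rescue fits either a bacterial target or caspases downstream of it.
5. Measure purified staphopain A activity on a fluorogenic substrate at drug doses below, at and above 40 µM. Include vehicle, no-enzyme and E-64 wells. Rescue of cells by E-64d would be ambiguous too.

If caspase loss protects and activation comes first, favor death receptor genes when caspase 8 matters and mitochondrial genes when caspase 9 does. If the knockouts die normally and the drug still rescues them, neither set is justified.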